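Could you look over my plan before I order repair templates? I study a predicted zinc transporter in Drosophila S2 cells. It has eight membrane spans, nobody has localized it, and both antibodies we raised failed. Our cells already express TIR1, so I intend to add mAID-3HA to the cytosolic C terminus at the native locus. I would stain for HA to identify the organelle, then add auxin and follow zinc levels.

Using one line for both jobs is customary, but mAID-3HA can strand most of a transporter in the Golgi or endoplasmic reticulum (ER), even at a terminus that tolerates small tags. Growth may stay normal, presumably because a little arrives correctly. How often this happens in flies is unknown.

Order a second template carrying only 3HA, with identical homology arms and linker. Identify the organelle in that line by marker co-staining. Image untreated degron cells alongside it, including ER and Golgi markers, before using them for depletion. If the patterns differ, provisionally trust 3HA.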